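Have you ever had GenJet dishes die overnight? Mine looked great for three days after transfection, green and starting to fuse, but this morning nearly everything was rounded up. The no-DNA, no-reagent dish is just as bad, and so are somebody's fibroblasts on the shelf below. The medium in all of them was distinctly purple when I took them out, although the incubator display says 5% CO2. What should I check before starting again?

This looks like loss of CO2 in the incubator. Purple medium means it went strongly alkaline, and the untreated dish and fibroblasts clear GenJet. The display can still read 5% if the sensor has drifted or failed.

Move any surviving cultures into fresh medium in another incubator and warn the other users. Then measure the CO2 with an independent analyzer or Fyrite kit. Without one, put a dish of fresh, cell-free medium in each incubator for a few hours. If only the one in yours turns purple, you have your answer.

Given the normal display, I'd suspect the sensor first, which needs recalibrating or replacing. Refill the water pan and let it stabilize beforehand, because humidity affects thermal conductivity sensors. Next, make sure the display is showing the measured value rather than the setpoint, and look for an empty cylinder, closed valve or disconnected line. Finally, check the door seal, ask whether the door was left ajar, and verify the temperature with a separate thermometer. If everything passes, the alarm log may reveal a temporary overnight failure.

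Some cells may reattach within a day, but I'd restart the experiment from an unaffected flask or a fresh vial, with the same GenJet conditions. Use this incubator again once it has kept a test dish orange-red overnight, and call for service if it can't.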